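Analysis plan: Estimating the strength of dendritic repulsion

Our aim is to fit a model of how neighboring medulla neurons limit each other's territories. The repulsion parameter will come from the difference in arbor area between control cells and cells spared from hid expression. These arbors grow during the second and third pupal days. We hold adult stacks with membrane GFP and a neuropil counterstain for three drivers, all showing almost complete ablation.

Before fitting, we will select the driver by loss during growth. Hid can leave about half the membrane signal beyond two days after onset, and continued contact could make us underestimate repulsion. Matching adult results cannot exclude this. Since that figure is thinly supported, we will image each line at the start, middle and end of growth.

With R as mean GFP over mean counterstain in matched regions and depths, loss will be 1 − mean R(ablated) / mean R(stage-matched control). We will fit data from the driver leaving the least material across those stages while preserving layers and input targeting.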